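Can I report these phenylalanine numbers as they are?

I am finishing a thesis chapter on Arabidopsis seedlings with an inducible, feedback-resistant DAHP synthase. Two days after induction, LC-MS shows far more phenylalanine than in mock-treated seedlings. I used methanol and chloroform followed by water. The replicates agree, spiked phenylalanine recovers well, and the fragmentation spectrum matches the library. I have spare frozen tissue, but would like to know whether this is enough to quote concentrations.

A reading like yours combines the seedling's own phenylalanine with whatever forms from arogenate after harvest. Induction can build a huge arogenate pool, and adding unbuffered water converts around half of it. Mock seedlings have little to convert. Your checks would all pass regardless, since the product is real phenylalanine and spike recovery only tests for losses.

Go back to the spare tissue. This time, give each 175 µL of extract 75 µL of chloroform and 135 µL of chilled 1% 2-amino-2-methyl-1-propanol adjusted to pH 10. That substitution does most of the work. After freeze-drying the aqueous layer, use 80% methanol with 1 mM NaOH as your injection solvent.

On a zwitterionic HILIC column, expect two negative-mode peaks at m/z 164.071. The earlier should match your standard. The later is arogenate converting within the instrument, so exclude it even though its fragments match.

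For absolute concentrations, ideally include 10 µM ¹⁵N-arogenate in the extraction solvent. Divide the moles of ¹⁵N-phenylalanine at phenylalanine's retention time by the moles of label added, allowing for aliquots and recovery. Expect 0.05 or less. That fraction times the original arogenate pool estimates the remaining excess.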